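Seeing more smooth muscle actin in a surgically injured zebrafish heart, a hasty reader would announce activated fibroblasts, as in mammals. Yet the extra stained cells that appear when a metalloproteinase inhibitor blocks regeneration lack an independent fibroblast label.

Similarly, the gene BCMA identifies antibody-secreting cells in adult mice, but a permanent genetic tag driven by it marks the whole animal, probably because early embryos briefly express it. Both markers were specific only where people had looked.

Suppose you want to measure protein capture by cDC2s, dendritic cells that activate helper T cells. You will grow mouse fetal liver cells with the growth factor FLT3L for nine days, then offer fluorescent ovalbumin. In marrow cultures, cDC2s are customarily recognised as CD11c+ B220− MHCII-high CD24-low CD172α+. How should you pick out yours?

Borrowing that definition assumes, as with actin and BCMA, that nothing else in the new setting satisfies it. Anything that does will lend cDC2s its properties. Even in FLT3L marrow cultures, about half the selected cells can be precursors that capture protein avidly but activate T cells poorly, exaggerating cDC2 uptake. For fetal liver, this is a suspicion to test.

Add antibodies to CD115 and CX3CR1, which mark those precursors, and stain cold. Compare double-positive and double-negative cells for one-hour uptake at 37°C and 4°C, and for activation of naive T cells. If they differ as in marrow, take the double negatives as your cDC2s, using CD83 to distinguish mature from immature ones.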